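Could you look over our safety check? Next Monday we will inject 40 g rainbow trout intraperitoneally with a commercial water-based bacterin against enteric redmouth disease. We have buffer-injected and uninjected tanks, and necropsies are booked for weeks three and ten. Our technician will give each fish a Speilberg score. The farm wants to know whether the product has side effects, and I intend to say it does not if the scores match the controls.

That would only show that adhesions were similar. Speilberg counts pigment only at grades 5–6, yet trout can develop it without adhesions, even after plain bacterin.

At both necropsies, also grade pigmentation and adhesions separately: 0 (none), 1 (single), 2 (moderate) or 3 (extensive). Search the fat beneath the injection site. All these scores miss fluid and fibrin, so record distension before cutting, note fluid inside, and stain injection-site and organ sections with martius scarlet blue, which turns fibrin red. Evidence on frequency is thin, so judge everything against your same-day controls.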